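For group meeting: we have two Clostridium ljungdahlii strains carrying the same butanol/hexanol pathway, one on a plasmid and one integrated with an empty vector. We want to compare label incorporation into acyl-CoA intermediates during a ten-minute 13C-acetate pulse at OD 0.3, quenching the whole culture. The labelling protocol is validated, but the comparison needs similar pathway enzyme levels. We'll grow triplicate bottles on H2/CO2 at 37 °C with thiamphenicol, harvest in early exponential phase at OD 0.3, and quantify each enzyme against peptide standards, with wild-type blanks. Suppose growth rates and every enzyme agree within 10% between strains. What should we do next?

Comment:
We might have expected the plasmid strain to make more enzyme because of its extra gene copies, so we should first ask whether the agreement could come from the measurement. A saturated signal can flatten a real difference, but we are quantifying each enzyme against peptide standards, and it is hard to imagine all of them hitting a ceiling unnoticed. Native alcohol and aldehyde dehydrogenases could contribute a shared background, but our wild-type blanks would expose that.

Next comes whether these numbers describe the cells we will label. Plasmid copy number and expression can drift as cultures age or become limited by gas transfer, which would matter for a long production run. Our pulse, though, happens at OD 0.3, exactly where we measured, and ten minutes is a small fraction of a doubling on H2/CO2. Antibiotic exposure and vector burden are also reasonably matched, because the integrant carries an empty vector, both strains receive thiamphenicol, and their growth rates agree.

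We could still wonder whether equal averages hide different populations, with some plasmid cells rich in enzyme and others nearly empty. Flux need not rise in step with enzyme in each cell, so that is possible in principle. However, continued selection and early harvest limit the accumulation of plasmid-free cells, and nothing in the growth or protein results points to a large inactive fraction. We also quench the whole culture, so labelling and abundance refer to the same population. Any remaining variation between cells is part of how the two constructs behave, and does not undo the match we required.

We can be fairly confident, then, that the enzyme levels are similar enough for this comparison, with no reason to retune expression or characterise the strains further. Our next step is to run the validated ten-minute 13C-acetate pulse on both strains at OD 0.3, grown on H2/CO2 at 37 °C with thiamphenicol, and compare incorporation into the acyl-CoA intermediates.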